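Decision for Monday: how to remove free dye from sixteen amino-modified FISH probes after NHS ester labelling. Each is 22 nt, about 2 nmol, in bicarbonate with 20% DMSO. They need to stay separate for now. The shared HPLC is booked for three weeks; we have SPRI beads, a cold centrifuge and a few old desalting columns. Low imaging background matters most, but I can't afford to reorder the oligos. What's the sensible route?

I'd ethanol precipitate each probe twice. It's cheap, handles sixteen tubes easily, and 2 nmol (about 14 µg) of a 22-mer should recover well. Take one probe through first, and keep every supernatant until you've measured recovery.

Dilute each reaction to at least 100 µl with water, aiming for 5% DMSO or less. Add 0.1 volume of 3 M sodium acetate at pH 5.2, 20 µg of plain glycogen (coloured carriers can fluoresce) and three volumes of ethanol. Leave at −20 °C overnight or −80 °C for an hour, then spin at 16,000 g or more for 30 minutes at 4 °C. Wash twice with cold 80% ethanol, spinning each time. Redissolve completely in 100 µl water to release trapped dye, then repeat without extra glycogen. Do a third round if the second supernatant is still coloured. Air dry only briefly, since overdried labelled oligos dissolve poorly, and store in TE in the dark.

Measure absorbance at 260 nm and the dye's peak, correcting for the dye's contribution at 260. With one amine per oligo, more than one dye per probe suggests carryover. A lower ratio doesn't prove purity, so also run about 10 pmol on a 20% urea gel without tracking dyes, and scan for free dye. Then try the pilot probe on a sample lacking the target.

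If dye persists, follow with a fresh G-25 spin column. Your old columns are usable if they haven't dried out and their cutoff suits a 22-mer, but test one with a spare oligo. For hydrophobic dyes, extraction with water-saturated butanol also works well, though sulfonated dyes mostly stay in the water. I'd skip SPRI, which loses most of an oligo this short even with 50% isopropanol in the binding mix.

These methods leave unlabelled oligo behind, which dims the signal by competing for the target. Book the HPLC now as a fallback for any probes that labelled poorly.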